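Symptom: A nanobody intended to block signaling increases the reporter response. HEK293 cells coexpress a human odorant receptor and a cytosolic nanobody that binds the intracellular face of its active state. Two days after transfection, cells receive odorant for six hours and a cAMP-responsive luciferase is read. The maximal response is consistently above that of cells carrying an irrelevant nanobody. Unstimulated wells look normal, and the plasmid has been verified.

Likely cause: The nanobody may be helping a poorly trafficked receptor reach the surface. Below reporter saturation, output fold change ≈ surface receptor fold change × fraction of signaling retained per receptor. Delivery gains can thus hide real competition with G protein. In yeast, such binders can raise maximal output twofold or much more without changing baseline, although other pairs inhibit. That evidence is limited and the mechanism rests on correlation, so test it in your cells.

Action: Keep the construct. Titrate odorant with the binder and the irrelevant nanobody, subtract background, and calculate their ratio separately at zero and maximal dose. Measure surface receptor in parallel through an extracellular tag on intact cells. Surface gains that track signaling gains, with no effect from the control nanobody, support chaperoning. Divide the output fold change by the surface fold change for a rough estimate of signaling retained. A value below one suggests the expected blockade is present. Check specificity with an unrelated receptor. If you need a blocker, try acute delivery and remeasure the direction.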